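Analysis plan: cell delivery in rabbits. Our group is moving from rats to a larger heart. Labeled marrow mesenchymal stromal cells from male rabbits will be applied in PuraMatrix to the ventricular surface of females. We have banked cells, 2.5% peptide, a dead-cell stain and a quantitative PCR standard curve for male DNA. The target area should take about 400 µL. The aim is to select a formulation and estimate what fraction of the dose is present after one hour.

All candidates will use unneutralized peptide, and concentration will be the variable. Correcting the pH with NaOH looks kinder to cells, yet it creates compact aggregates and raises cell death within minutes. Dispersing the aggregates by sonication is a more deceptive error, because the product can pass both viability and adhesion checks at the bench and still vanish from the heart within an hour. The peptide probably needs to complete its assembly where it is applied.

1. We will sonicate untreated stock to reduce its viscosity.
2. Stock volume equals final volume × target concentration ÷ stock concentration. For 400 µL at 0.8%, 0.9% and 1.0%, this gives 128, 144 and 160 µL. Thinner gels hold badly, and viability suffers from 1.2% upward.
3. Each portion will be brought to 200 µL with 40 µL of 50% sucrose and sterile water as needed, giving 10% sucrose without triggering gelation.
4. Cells will be suspended in 200 µL of Hanks' balanced salt solution and gently combined with the peptide. We expect pH 4–5 and will not adjust it.
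5. We will compare the dead-cell fraction with that in saline at 10 and 60 minutes, and drop candidates that are clearly worse.
6. We will hold 20 µL on a vertical slide for five minutes and drop candidates that run. Passing only qualifies a gel for animal testing.
7. Remaining candidates will be mixed afresh once the heart is exposed and spread drop by drop within twenty minutes.
8. After an hour with the chest closed, we will locate the labeled cells and calculate retention as donor cell equivalents in the heart divided by cells applied.

We will choose the best-retained gel among those with acceptable viability, since DNA can also come from dead cells. The concentration window and acid tolerance are known for certain rat and human stromal cells, and the evidence against neutralization is limited to one cell type. Steps 5 and 8 will establish whether the recipe transfers to rabbits.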